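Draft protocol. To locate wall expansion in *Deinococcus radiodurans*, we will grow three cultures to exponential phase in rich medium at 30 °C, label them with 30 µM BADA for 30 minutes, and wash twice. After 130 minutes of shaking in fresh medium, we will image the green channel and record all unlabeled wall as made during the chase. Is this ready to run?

Comments. The draft infers change from an endpoint while assuming that everything started out labeled. In any pulse–chase, material that never took up the probe looks just like material added afterward.

Here that material is the septum. For reasons not yet known, this pulse labels the peripheral wall of *D. radiodurans* but essentially skips its growing septa. A generation later, the old septum lies exposed on the daughters' outer surface. You would score all of it as new and overestimate expansion there, while overlooking expansion within the green wall.

The contrast can still locate growth, provided that the label stays in place and you measure both regions at both times.

1. Add 15 µM Nile Red for the pulse's last 15 minutes to show the membranes, then wash.
2. Image an aliquot at once, confirming green outer walls and red-only septa.
3. Incubate the remainder for one measured doubling, check that this matches unlabeled cultures, and image again.
4. At each time, select 40–50 newly separated, symmetric pairs without fresh ingrowth.
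5. Using fitted ellipses, measure one cell's green wall and red-only septum initially, and the green and red-only arcs around a daughter pair afterward. Exclude the new septum.
6. Compare each length between times by Mann–Whitney test, and attribute growth to each region that lengthens.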